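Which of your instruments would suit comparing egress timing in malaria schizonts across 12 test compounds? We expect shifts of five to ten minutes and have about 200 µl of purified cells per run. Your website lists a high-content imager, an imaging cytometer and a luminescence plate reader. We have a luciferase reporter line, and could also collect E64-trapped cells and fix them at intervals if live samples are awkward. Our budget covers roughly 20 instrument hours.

I would use the high-content imager with live cells at 37°C, since it times individual egress events and can resolve five-minute shifts.

Arrest schizonts with compound 2, wash, and dispense into wells containing your compounds and vehicle controls. Image in brightfield every minute for 45 to 60 minutes. Your 200 µl should cover duplicates after dilution to a monolayer, but split the plate if a pass exceeds a minute. Allow 3 hours for a pilot, 9 for three independent runs and 8 for follow-up.

The plate reader is a good first screen if your luciferase is released at egress, although lysis also gives signal. The cytometer suits samples fixed every 2 to 3 minutes if live work proves awkward, but leave out E64 and count the remaining schizonts. E64 blocks release and may also delay and scatter vacuole rupture enough to hide your shifts. That effect varies between labs, so compare controls with and without it before relying on trapped cells.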